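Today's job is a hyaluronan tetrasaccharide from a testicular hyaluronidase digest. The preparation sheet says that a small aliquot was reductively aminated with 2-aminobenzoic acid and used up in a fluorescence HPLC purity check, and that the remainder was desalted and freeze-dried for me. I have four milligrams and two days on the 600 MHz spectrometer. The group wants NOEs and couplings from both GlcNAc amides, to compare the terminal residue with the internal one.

The mention of 2-aminobenzoic acid makes me stop and think about pH. When that label is on the molecule in the tube, and both its aniline NH and the opened GlcNAc amide are needed, the usual conditions can be much too acidic. The aniline seems to exchange through protonation even in weak base. For that job I would screen up to about 10, expecting something near 9.4, although that figure comes from just one compound.

Here, the label went only into the HPLC aliquot. My material is the unmodified reducing sugar, so it has no aniline NH and no linker. Alkali would speed up amide exchange and could epimerize or degrade the reducing end. The customary pH near 6 is right, and I will proceed normally.

1. I will dissolve the powder in 95% H2O and 5% D2O, add a shift reference, and adjust it to pH 6.
2. I will check the amide region in a 1D spectrum at the intended NOESY temperature, using water suppression that avoids presaturation. If the signals are marginal, I will cool the sample.
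3. I will assign protons and carbons with COSY, TOCSY and HSQC. The free reducing end gives alpha and beta anomers, so their signals need separate assignments.
4. I will collect the NOESY under the same conditions, switching to ROESY if this small molecule gives NOEs close to zero.
5. I will measure the three-bond coupling from each amide proton to its neighboring ring proton, and use those values with the NOEs to compare the terminal and internal residues.
6. I will record a short temperature series for the NH coefficients, then repeat the first 1D spectrum to confirm that the sample is unchanged.

These restraints will already describe the sugar near neutral pH, so both days can go to the requested measurements.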